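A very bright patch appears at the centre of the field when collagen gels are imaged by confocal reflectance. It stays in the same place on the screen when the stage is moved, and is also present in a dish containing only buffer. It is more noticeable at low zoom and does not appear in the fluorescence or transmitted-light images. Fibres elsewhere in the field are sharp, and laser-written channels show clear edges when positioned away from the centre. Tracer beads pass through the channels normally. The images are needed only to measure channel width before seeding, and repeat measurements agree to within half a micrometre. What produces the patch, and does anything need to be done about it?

The patch is laser light reflected from lens surfaces inside the microscope, a normal artefact of confocal reflectance. Nothing needs fixing for these measurements.

Near the optical axis, lens surfaces are almost perpendicular to the beam, so they send a little light straight back through the pinhole. This explains why the patch stays still when the stage moves and appears with buffer alone. Low zoom shows the whole spot against its darker surroundings, while the emission filters reject the reflected laser light in fluorescence images. Sharp fibres, clear edges and repeatable widths indicate that the imaging is sound, and the beads confirm that the channels are open.

Continue placing each channel away from the centre, or zoom in and offset the scan area so that the patch falls outside it. Set the gain using the fibres beside the channel and let the patch saturate, or keep it out of the scan if it trips the detector's overload protection. Fix the display range manually, because automatic contrast will scale to the patch and make the collagen look dim. Saving these settings will keep measurements consistent between chips.

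If a cleaner picture is ever wanted for a figure, crop it or subtract a buffer-only image taken with identical, unsaturated settings. Otherwise, record the widths and go ahead with seeding.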